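To learn whether transmitter release shapes a fly neuron's branches, we block release with a toxin fragment and compare it with an inactivated version. Yet that version can alter branching slightly too, possibly through leftover activity. When both push the same way, the measured effect shrinks.

Now take malaria parasites engineered to lose a transport protein when a drug is withdrawn. Those kept on the drug may already transport badly, perhaps because expression never fully recovers, so withdrawal seems harmless. In both cases, the comparison is blind to whatever its two sides share.

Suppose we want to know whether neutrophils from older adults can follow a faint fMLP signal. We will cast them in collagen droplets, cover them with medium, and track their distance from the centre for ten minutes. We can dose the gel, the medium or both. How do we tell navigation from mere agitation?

You might dose both equally and call that zero. But this is our inactivated toxin, a treatment trusted to lack just one property. Equal doses need not mean equal free concentrations. Neutrophils can creep outward in such droplets, possibly because collagen adsorbs attractant. The evidence is limited, but subtracting that creep could make capable cells look lost.

So we need the counterpart of unmodified parasites: droplets with no fMLP. Confirm that their outward velocity is near zero, and measure the response to fMLP in the medium against them. Unlike a genetic defect, a gradient can also be turned around, so dose the gel alone and look for inward movement. Keep the equally dosed droplets for measuring how much speed rises above the undosed ones.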